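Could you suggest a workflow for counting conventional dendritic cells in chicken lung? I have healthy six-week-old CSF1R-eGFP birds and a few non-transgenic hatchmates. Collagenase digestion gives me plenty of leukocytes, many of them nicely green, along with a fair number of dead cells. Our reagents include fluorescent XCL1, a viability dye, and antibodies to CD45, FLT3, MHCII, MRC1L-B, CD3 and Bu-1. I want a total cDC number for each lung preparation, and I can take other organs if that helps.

Your most important decision is to let non-green cells into the analysis. In the spleens of these chickens, something like 20% of cDCs are eGFP-negative or low, with no reduction in surface CSF1R. A green parent gate drops them. A bright green gate is worse, since even reporter-positive cDCs are dimmer than FLT3-negative macrophages.

That estimate comes from sparse evidence in young birds' spleens, so you will need to validate the gates for lung.

1. Prepare spleen alongside each lung as a reference, and record the viable cells recovered from each.
2. Stain both tissues. Include a tube with everything except XCL1, plus cells from a non-transgenic hatchmate.
3. Acquire without an eGFP threshold. Draw a wide leukocyte scatter gate and remove doublets.
4. Reject dead cells, which can bind XCL1 without expressing XCR1, and retain CD45-positive events.
5. View all those events on FLT3 and XCL1 axes. Gate the FLT3-high XCR1-positive cluster, taking the XCR1 line from your minus-XCL1 tube and the FLT3 line from the foot of the bright cluster. Accepting weaker FLT3 would admit macrophage-like and other cells.
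6. Verify that almost every FLT3-high cell binds XCL1. If lung lacks the clear cluster seen in spleen, resolve that before counting.
7. Now split the cluster by eGFP, with the hatchmate defining background. Confirm that both portions are MHCII-high and lack MRC1L-B, CD3 and Bu-1. MHCII alone cannot establish identity.
8. Look for the dark minority in your spleen reference. If it has vanished, search for a leftover eGFP gate or threshold.
9. Compute total cDCs as (step 5 events ÷ live singlet events) × viable cells recovered from that lung.

Report each lung's reporter-negative percentage as measured, without borrowing the splenic value. State your marker definition too, since other dendritic cell types could sit among cells with less FLT3.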